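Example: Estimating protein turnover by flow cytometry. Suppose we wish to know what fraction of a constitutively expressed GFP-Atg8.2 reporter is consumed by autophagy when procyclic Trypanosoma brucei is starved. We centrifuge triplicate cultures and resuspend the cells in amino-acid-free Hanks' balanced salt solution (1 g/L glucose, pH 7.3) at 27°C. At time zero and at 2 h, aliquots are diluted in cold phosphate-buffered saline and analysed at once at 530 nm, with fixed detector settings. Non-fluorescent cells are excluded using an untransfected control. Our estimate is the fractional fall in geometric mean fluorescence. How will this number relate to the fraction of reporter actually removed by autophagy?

The flow assay for GFP-Atg8 turnover comes from mammalian cells. It relies on the reporter going dark on reaching the lysosome while other influences on brightness stay small. Moving into puncta does not itself change whole-cell fluorescence. Procyclic trypanosomes have an acidic, proteolytic lysosome, so delivered GFP should be quenched and then digested, meeting the first requirement.

The buffer might nevertheless dim GFP independently of autophagy. With a chromophore pKa near 6, a 20% loss would require cytosolic pH to fall from about 7.3 to roughly 6.5. That is unlikely at an external pH of 7.3, with glucose available to support ATP production and proton pumping. GFP is also too stable for much nonspecific degradation in 2 h, and immediate analysis of live cells avoids fixation losses.

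Trypanosomes do divide faster than most mammalian cells, and division without new synthesis lowers fluorescence per cell. With a doubling time of roughly 10 to 12 h, this could produce a fall of about 10% at most, and probably less because starvation slows division. Residual synthesis and maturation of GFP act in the opposite direction. These effects would matter for a fall of 10%, but would not explain one of 40%.

Finally, cells that dim below the fluorescence gate drop out of the average, understating the loss. This matters only if the starting population lies close to autofluorescence, and it would show as a decline in the percentage of positive cells.

For a bright line, the fractional fall should therefore be a reasonable approximation of the fraction of reporter delivered to lysosomes by autophagy, with a rough uncertainty of up to ten percentage points. Strictly, it measures net loss in a typical cell, including reporter quenched but not yet digested. Cell counts and a parallel free-GFP line, expected to change much less, would refine a small estimate.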